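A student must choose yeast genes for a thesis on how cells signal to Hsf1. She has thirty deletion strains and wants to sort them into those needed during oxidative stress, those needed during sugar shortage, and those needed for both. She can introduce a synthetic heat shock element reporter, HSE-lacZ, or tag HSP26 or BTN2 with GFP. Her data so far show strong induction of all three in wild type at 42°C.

**1. What would most people try first, and why might it fail?**

They would score everything with lacZ and verify with a GFP fusion. However, lacZ can report peroxide while nearly missing starvation, and the fusions can do the opposite. Neither response would survive verification, leaving her unable to sort any genes.

**2. What must come before the sorting?**

She should build both reporter types and qualify each for each stress in exponential wild-type cells. That means titrating peroxide into the millimolar range and comparing 0.05% with 2% glucose over several hours, transferring mocks too. Fold induction equals treated signal divided by mock signal. Each stress gets whichever reporters rise reproducibly, even if the others stay flat. Mutating the responding promoter's HSEs tests Hsf1 dependence. Published evidence is sparse and mixed, so her own pilot decides the assignments.

**3. When can she call a gene required?**

She can do so when its deletion removes induction of the assigned reporter, while a second stress shows that the reporter still works. Heat will not always serve, because some deletions impair that response too.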